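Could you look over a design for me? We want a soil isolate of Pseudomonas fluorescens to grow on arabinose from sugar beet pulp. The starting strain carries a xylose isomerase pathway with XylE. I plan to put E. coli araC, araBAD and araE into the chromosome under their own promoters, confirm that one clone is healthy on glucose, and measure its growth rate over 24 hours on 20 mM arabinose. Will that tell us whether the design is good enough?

Build a second strain with natively regulated araCBAD alone, omitting araE and its promoter. In P. taiwanensis with the same sort of xylose pathway, even one native copy of araE causes long arabinose lags that differ from clone to clone, while cells without it start promptly. My own view is that induction makes more AraE than the cells tolerate. Labs have had mixed results, and your species may respond differently, so test both designs.

Take at least two independent clones of each, inoculate them at equal density into 20 mM arabinose, and follow them together for up to seven days. Report time to onset as well as growth rate. Your glucose check would miss this defect, and a 24-hour run could end before an affected culture starts.

Don't bank a late culture as your finished strain, since one batch can select cells with broken araE. Streak it out, retest colonies, sequence fast isolates from separate cultures, and recreate the change in the parent.

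Take the araCBAD strain forward to beet pulp if it grows well, unless the araE clones clearly beat it.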